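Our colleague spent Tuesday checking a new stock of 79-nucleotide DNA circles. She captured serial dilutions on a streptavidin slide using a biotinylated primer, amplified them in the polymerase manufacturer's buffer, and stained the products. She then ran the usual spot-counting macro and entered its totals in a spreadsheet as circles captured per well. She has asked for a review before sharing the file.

The totals should be held back, because her buffer lets products flatten into dim, uneven patches on streptavidin glass. The macro can skip a faint patch entirely or score each of its peaks as a molecule. She should rerun the dilutions with 15% PEG 4000 in the amplification, using 15 µl of 50% stock per 50 µl reaction. Each captured circle should then yield about one intense, round spot, which is what her spreadsheet assumes. Adding compaction oligonucleotides instead would still leave most of the circles uncounted.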